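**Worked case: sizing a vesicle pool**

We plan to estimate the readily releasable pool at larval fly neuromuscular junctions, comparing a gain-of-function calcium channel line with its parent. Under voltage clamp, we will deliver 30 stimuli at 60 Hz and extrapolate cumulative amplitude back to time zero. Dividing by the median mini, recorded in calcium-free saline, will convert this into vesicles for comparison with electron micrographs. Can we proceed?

The conversion takes each thing that the analysis detects to be one underlying unit. When units merge below the method's resolution, fewer are reported than exist. A similar pattern appears when neural responses are clustered to count encoded variables: the tally runs low, probably in part because neighbouring clusters fuse.

Here, vesicles sharing a mini would enlarge the divisor and shrink the mutant's estimated pool. Set against the micrographs, that could suggest that many docked vesicles are unable to fuse.

The divisor must therefore change. In such mutants, minis remain inflated, probably by multivesicular release, even once calcium removal or tetrodotoxin has abolished giant events, and the median stays high too. Measure the quantum from evoked currents at the same holding potential. Begin near 0.14 mM calcium and titrate each line to about 80% failures, expecting the mutant to need perhaps 0.1 mM or less. Give single stimuli until about 100 succeed. Divide the extrapolated amplitude by the centre of the first peak above failures, since the mean success still includes some multiple releases.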